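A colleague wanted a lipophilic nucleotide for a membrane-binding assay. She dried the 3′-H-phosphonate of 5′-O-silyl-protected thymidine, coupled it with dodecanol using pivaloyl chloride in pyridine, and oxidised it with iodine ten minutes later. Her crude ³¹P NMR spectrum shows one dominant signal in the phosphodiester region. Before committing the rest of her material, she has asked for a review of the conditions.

Her conditions are appropriate, and she should keep them.

A silylated deoxy sugar in pyridine does deserve a second look. When a reactive sugar carries its H-phosphonate on the anomeric carbon, activation makes that group easy to displace, and the solvent can turn much of the sugar into an N-glycosyl pyridinium salt. Such substrates call for 2,6-lutidine in both coupling and oxidation, with about a day allowed for coupling.

Her phosphorus, however, is on the 3′ oxygen. The anomeric carbon holds thymine, and C-3′ is an ordinary secondary carbon where the ring oxygen cannot assist departure in the same way. Changing solvent would only slow the reaction. The next batch can be run as follows.

1. Co-evaporate the H-phosphonate salt twice with dry pyridine, since water consumes the activator.
2. Redissolve it in dry pyridine at about 0.1 M and add 1.5 equivalents of dodecanol.
3. Add 2.5 equivalents of pivaloyl chloride dropwise at room temperature. Check by TLC after ten minutes, and move on once the starting salt has gone, because standing with excess activator invites side reactions.
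4. Add 1.5 equivalents of iodine in 98:2 pyridine/water and stir for about twenty minutes.
5. Destroy the remaining iodine with aqueous thiosulfate, extract into chloroform, and wash with triethylammonium bicarbonate buffer.
6. Purify on silica with a gradient of methanol in chloroform containing 1% triethylamine.

The isolated salt should give a single phosphorus signal near or slightly below 0 ppm, without the large one-bond P–H splitting of the starting material. She should also confirm by proton integration that there is one dodecyl chain per thymine.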